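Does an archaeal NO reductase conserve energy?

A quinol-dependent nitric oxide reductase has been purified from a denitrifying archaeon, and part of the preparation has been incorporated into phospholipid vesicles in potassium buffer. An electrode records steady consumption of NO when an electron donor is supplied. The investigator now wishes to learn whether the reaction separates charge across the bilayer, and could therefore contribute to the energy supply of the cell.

The customary test adds valinomycin, then a protonophore, and looks for faster turnover. Its weakness is the assumption that neither reagent affects the enzyme. Valinomycin can inhibit quinol-dependent NO reductase, and a loss of about 30% would make a twofold stimulation appear as 1.4-fold. How widely this occurs is uncertain.

Begin, therefore, with solubilised enzyme, which cannot sustain a gradient. Compare each ionophore and their mixture against solvent under working conditions. Select a protonophore that leaves activity unchanged, trying 10 µM CCCP first, and apply it alone to fresh vesicles.

Record coupled and uncoupled traces separately to exhaustion. The respiratory control ratio is the uncoupled rate divided by the coupled rate at the same NO concentration, usually 5–10 µM. Above roughly 20 µM, substrate inhibition may depress the uncoupled rate preferentially.

Confirm the result with a second donor system and a non-electrogenic cytochrome c-dependent reductase as a negative control. A reproducible ratio near 2 then supports electrogenicity, although it does not demonstrate pumping. A ratio near 1 calls for direct measurement of membrane potential.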